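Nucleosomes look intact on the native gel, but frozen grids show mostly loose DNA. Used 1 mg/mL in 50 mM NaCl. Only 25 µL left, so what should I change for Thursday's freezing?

Your nucleosomes are most likely falling apart at the air-water interface, which a gel never tests. My first change would be light glutaraldehyde crosslinking, with detergent as a second condition. Keep the salt at 50 mM and avoid diluting, as your starting conditions are reasonable.

1. Check the buffer first. Tris and other primary amines consume glutaraldehyde, so if necessary exchange the portion for fixing into 20 mM HEPES pH 7.5, 50 mM NaCl with a micro spin desalting column. Skip GraFix and gel filtration, which would lose too much.

2. Before Thursday, spend 2 µL on a pilot. Try 0.05% and 0.1% fresh EM-grade glutaraldehyde for 10 to 15 minutes on ice, then quench with 50 mM Tris pH 7.5. Choose the lower concentration that shifts most histones upwards on SDS-PAGE while keeping a sharp native band. Sensitive stains will save sample.

3. On the day, fix 12 µL, using concentrated stocks to limit dilution. Freeze two grids as they are and two with CHAPSO added to about 4 mM just before application, at 3 µL each. Detergent protects against the interface but usually leaves fewer particles in the holes.

4. Use another 6 µL for two unfixed grids with CHAPSO, leaving about 5 µL in reserve. These matter if you care about DNA breathing, which fixation can bias.

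5. Freeze at 4 °C and 100% humidity with no wait time, and blot about a second less than before. Very thin ice is hard on nucleosomes.

If you can, look at the old grids first. Intact particles in thicker ice near hole edges, with loose DNA in the centres, would support interface damage. If there is loose DNA at every thickness, check the stock too by running an untreated lane on the pilot gel.

Screen before using the reserve. If everything fails, fix it, dilute it about tenfold and apply it to graphene oxide or thin continuous carbon, which holds particles away from the interface and needs much less material.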